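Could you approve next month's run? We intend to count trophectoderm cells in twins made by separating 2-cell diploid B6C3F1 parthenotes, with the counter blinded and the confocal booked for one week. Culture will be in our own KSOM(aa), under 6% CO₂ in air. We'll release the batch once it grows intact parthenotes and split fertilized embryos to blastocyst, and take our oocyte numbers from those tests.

Not yet, because your release test never includes the thing you intend to grow. It checks two challenges one at a time, so any shortcoming that appears only when they occur together will pass unnoticed.

Your batch could pass both checks and still leave the confocal week almost empty. Parthenogenetic halves can develop very poorly in homemade KSOM(aa) that supports whole parthenotes and fertilized halves. Only one laboratory's evidence exists, and we don't know the reason.

Please put split parthenotes into the test itself. Lead with a commercial single-step human IVF medium, such as SAGE 1-Step, and run at least one other medium beside it, with around 25 pairs each from shared activations. Release a medium on its yield of pairs with two blastocysts. Use the lower confidence bound of that yield, allowing for activation, splitting and imaging losses, to set your oocyte numbers.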